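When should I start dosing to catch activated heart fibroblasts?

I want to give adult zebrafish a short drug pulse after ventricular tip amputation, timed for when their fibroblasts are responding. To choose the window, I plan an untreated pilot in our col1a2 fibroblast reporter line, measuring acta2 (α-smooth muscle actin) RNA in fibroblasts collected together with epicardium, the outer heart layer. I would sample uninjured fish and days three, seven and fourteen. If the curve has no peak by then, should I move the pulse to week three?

Best answer: A flat curve would be no reason to delay. In that cell population from resected adult zebrafish hearts, acta2 RNA is not raised on any of those days, although the fibroblasts respond. Waiting for it could put your pulse after the events you want to disturb.

Count reporter-positive cells at days three and seven, using matched regions of injured and uninjured ventricles. In your RNA samples, measure the activation genes postnb, fn1a and fn1b. After this surgery the labelled cells become more numerous and those transcripts climb strongly.

Keep these readouts once you add the drug. When the metalloproteinase inhibitor GM6001 blocks zebrafish heart regeneration, non-vascular Acta2-positive cells increase at day seven but lack the reporter, so any such cells in your treated fish need co-labelling before you call them fibroblasts.

Comment: Do we know why the fish skip Acta2 when adult mice induce it after infarction?

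Reply: That is unsettled. Fibroblasts might differentiate differently between species, or cutting and infarction might provoke different responses. Either way, time your pulse to cover the rise in reporter counts, postnb and fn1a/b.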